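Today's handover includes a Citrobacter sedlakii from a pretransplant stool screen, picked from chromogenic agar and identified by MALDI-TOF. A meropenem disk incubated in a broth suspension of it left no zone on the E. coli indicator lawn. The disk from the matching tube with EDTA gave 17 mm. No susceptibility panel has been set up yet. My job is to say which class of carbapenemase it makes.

What catches my eye is the species, which carries its own class A β-lactamase, SED-1. In such a dense suspension, even feeble hydrolysis can use up the meropenem. EDTA plus meropenem may also suppress susceptible cells, imitating inhibition of a metalloenzyme. That mechanism is inferred, and nobody knows how often it misleads.

For now I will write "mCIM/eCIM positive; carbapenemase and enzyme class unconfirmed" and leave precautions running. I need carbapenem and ceftazidime-avibactam MICs, plus carbapenemase PCR. If I find resistance and a metallo-β-lactamase gene, I can report the class.

Low MICs and negative PCR would only suggest a false positive, since an IMP-27 producer can give both and remain susceptible to ceftazidime-avibactam. So I will also rerun the assay with imipenem and imipenem-relebactam disks beside serine and metalloenzyme controls. If relebactam brings back my isolate's zone while the metalloenzyme control stays unchanged, that favors a serine enzyme. Anything ambiguous goes for sequencing. I won't withdraw the alert until I have inhibitor or sequence evidence.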